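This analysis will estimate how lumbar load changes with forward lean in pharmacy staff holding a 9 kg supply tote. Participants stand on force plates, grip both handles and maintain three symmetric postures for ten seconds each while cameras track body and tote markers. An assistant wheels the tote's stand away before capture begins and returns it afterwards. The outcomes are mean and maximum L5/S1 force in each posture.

We will assign each hand F = −(m/2)(a − g), from tote mass, acceleration and the gravity vector, and run ordinary inverse dynamics. Where weight transfers to or from a surface, this can exaggerate peaks in handling's outer quarters by up to roughly 25% and displace them towards the transfers. With the stand removed, no transfer occurs, so handle sensors are unnecessary. Because evidence across laboratories is inconsistent, we will check peak vertical pelvis residual, which averaging would obscure, against a limit of 5% of peak net external force.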